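In at least one RT-QuIC assay, recombinant alpha-synuclein fibrils diluted in water give markedly shorter lag times after one freeze–thaw cycle than dilutions left unfrozen. The shift is strongest at low concentrations and grows after five cycles. The same fibrils diluted in cerebrospinal fluid (CSF) show no obvious change through five cycles. It is tempting to treat fresh and frozen standards as interchangeable, but a thawed water dilution read against a fresh curve overstates the seed mass. Because the shift depends on concentration, one offset cannot correct it.

Freezing might break fibrils into more seeds, but this is unproven, and a change in fibril structure fits at least as well.

The effect holds for unsonicated wild-type fibrils frozen in liquid nitrogen and thawed at room temperature. Allow for it with other fibrils, buffers or freezing methods, and do not assume that patient-derived seeds share the stability of recombinant seeds in CSF.

By default, give standards and samples the same diluent and freezing history. One workable recipe, not known to be better than consistently frozen dilutions, is to dilute fresh from snap-frozen stock kept at −80 °C (50 µM monomer equivalents in 50 mM Tris pH 7.0, 100 mM NaCl, 0.02% sodium azide). For CSF samples, tenfold fibril dilutions in seed-negative CSF give a workable curve.

CSF itself shortens lags compared with water in one assay (pH 6.9, 50 °C) but strongly inhibits seeding compared with buffer in another (PBS, 37 °C, beads). Why they differ is unsettled. Identical doses in different donors' CSF can reach threshold hours apart, tending to be later with higher ApoA1 plus ApoE. Added lipoproteins also slow patient seeds. Spike one low dose into several donors' seed-negative CSF beside water or buffer, and allow runs long enough for the slowest. This measures donor differences without removing them. Avoid blood contamination too, since 100 to 1,000 red cells per microlitre lengthen lags by roughly five to seven hours.

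Before relying on frozen dilutions, split a low and a high standard, such as 50 pM and 50 nM final, in your usual diluent. Freeze and thaw half of each once, matching tubes, mixing and time spent liquid. Run all in triplicate on one plate with unseeded controls. If lags differ beyond the replicate spread, confirm on another day and keep diluting fresh. If they match, one freeze is acceptable, but recheck stored aliquots against fresh dilutions.

Unless your standards pass that check, never mix freezing histories in one curve. Either way, report lag-based quantities across donors as approximate.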